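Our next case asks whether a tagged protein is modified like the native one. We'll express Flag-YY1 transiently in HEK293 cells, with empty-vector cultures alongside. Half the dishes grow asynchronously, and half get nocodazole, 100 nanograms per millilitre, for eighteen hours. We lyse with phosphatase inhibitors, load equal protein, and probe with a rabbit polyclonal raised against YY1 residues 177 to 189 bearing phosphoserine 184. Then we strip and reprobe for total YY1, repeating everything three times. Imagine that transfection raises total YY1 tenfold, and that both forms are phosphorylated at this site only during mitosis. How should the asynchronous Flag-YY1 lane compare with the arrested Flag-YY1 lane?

I first wonder what else the antibody binds. A phosphopeptide immunogen can elicit antibodies to the unmodified sequence, and tenfold overexpression gives them more to find. But both Flag-YY1 lanes carry that excess. To erase their difference, binding to unmodified YY1 would have to rival the phosphate-dependent signal, which is unlikely for a usable phosphospecific reagent. Slight cross-reactivity would just raise the baseline, and phosphatase treatment of a duplicate sample would identify it.

Nocodazole enriches for mitosis, but it also leaves HEK293 cells rounded and loosely attached. Pouring off the medium and rinsing could discard the very cells carrying the phosphate. Losses would have to be severe to remove the enrichment, and pooling floating and attached cells avoids them. The phosphatase inhibitors then protect the modification during lysis.

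Stripping can remove protein or leave some first antibody behind, which could distort the total YY1 comparison. Loss should be broadly similar across lanes, though, and the phosphoserine image has already been recorded, so this cannot create or remove the difference in that image.

That leaves the mitotic fraction to set the signal. Roughly 3 to 5% of asynchronous cells are in mitosis, compared with perhaps 60 to 80% after eighteen hours of nocodazole. Overexpression multiplies the available substrate in both lanes, so it largely cancels from their ratio.

I expect the asynchronous Flag-YY1 lane to show a much weaker phosphoserine 184 band, roughly ten- to twentyfold below the arrested lane, with similar total YY1 on reprobing. It need not be blank. With ten times the protein, its few mitotic cells could give a band approaching that of native YY1 in the arrested empty-vector lane, which is fully consistent with both forms being phosphorylated only in mitosis.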